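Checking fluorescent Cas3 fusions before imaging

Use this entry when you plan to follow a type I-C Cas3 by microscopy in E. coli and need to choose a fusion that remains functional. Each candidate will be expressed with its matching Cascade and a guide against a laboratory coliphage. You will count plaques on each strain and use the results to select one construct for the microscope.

Most people would first compare each fusion with a non-targeting strain and accept any that reduces plaques. That comparison removes target binding and degradation at once, so it cannot show which protects the cells. With the Aggregatibacter actinomycetemcomitans type I-F1 system in E. coli, Cascade suppresses M13 plaques with no nuclease present. The same is not established for type I-C, but guarding against it takes only one more strain.

1. Build a strain with targeting Cascade and the empty Cas3 vector. It shows how much protection you could see from a completely broken fusion.

2. Include Cascade with untagged wild-type Cas3, which defines full function. Keep the non-targeting strain to provide the reference titre.

3. Use the same host, guide and induction for all targeting strains, because changes in these could shift Cascade's own contribution.

4. Titre one phage stock on three independent cultures of every strain. The replicates tell you how large a difference must be to matter.

5. Calculate protection, P, as log10(non-targeting titre/test titre). Subtract the Cascade-only value from the wild-type value. This gap is the whole range in which Cas3 function can be seen.

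6. If the gap clearly exceeds replicate scatter, score each fusion as its P minus the Cascade-only P, divided by the gap. Zero means that it adds nothing, and one means that it matches untagged Cas3.

7. If the gap is lost in the scatter, try transforming the strains with multicopy target and non-target plasmids, the assay that reveals the nuclease's contribution in the I-F1 system. Take P as log10 of non-target over target colonies per microgram, and apply the same gap test and scoring. Keep the Cascade-only strain, since I-F1 Cascade partly interferes with plasmids too.

8. Reject fusions indistinguishable from Cascade alone, and take the remaining one that best matches wild type to the microscope.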